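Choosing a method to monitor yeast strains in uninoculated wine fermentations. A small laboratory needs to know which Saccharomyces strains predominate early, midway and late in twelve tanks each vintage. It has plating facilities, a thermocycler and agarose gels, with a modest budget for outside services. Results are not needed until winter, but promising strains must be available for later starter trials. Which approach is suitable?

Use plating followed by interdelta PCR on individual colonies. It distinguishes S. cerevisiae strains cheaply on agarose and leaves you with live isolates for starter trials.

Sample each mixed tank by sugar consumption, at roughly 10 to 20%, 50% and 90%. Plate dilutions on WL agar with 100 mg/l chloramphenicol for four to five days at 25°C. Purify about 20 randomly chosen Saccharomyces-like colonies per sample, taking extra early on, when other yeasts abound. Saccharomyces fails to grow properly on lysine agar, which makes a handy screen. Store isolates in 20% glycerol at −80°C, or on refrigerated slopes until winter.

That gives about 720 isolates, enough to find dominant strains, though rare ones will be missed. Type them in batches with delta12 and delta21 primers on 1.5 to 2% gels, using one extraction method and a reference strain in every run. Include any commercial yeasts previously used in the winery, since these often dominate uninoculated tanks.

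Spend the outside budget on microsatellite typing and species confirmation of the main patterns. Microsatellites throughout are better if exact matching across vintages becomes the priority, while ITS sequencing cannot resolve strains.

If harvest gets too busy, freeze samples in glycerol and plate later, accepting that uneven survival may shift the proportions.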